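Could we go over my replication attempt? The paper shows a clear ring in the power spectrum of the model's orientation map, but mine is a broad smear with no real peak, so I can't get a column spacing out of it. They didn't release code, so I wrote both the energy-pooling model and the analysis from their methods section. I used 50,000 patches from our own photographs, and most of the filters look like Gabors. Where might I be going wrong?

My first suspect is the analysis, particularly taking the spectrum of raw angles, where the jump from 180 to 0 degrees spreads power everywhere. Transform z = exp(2iθ) instead, with θ in radians, subtract its mean, and radially average the power. To test your code, make a synthetic map from complex noise filtered to a known wavelength and pass in half its phase. If you don't recover the ring, the analysis is at fault.

If that passes, plot the filters at their sheet positions. Gabors emerge even without topography, so check that neighbors share orientation. If they don't, look for a reshape that scrambles the grid, then check the pooling. Neighborhoods must overlap in two dimensions, and you must square, pool, then apply the square root or log. Applying that last step before pooling removes the pressure to organize.

If neighbors match but domains are tiny, try a wider neighborhood, such as 5×5 instead of 3×3, and train longer, since maps can settle after filters do. Small sheets also give noisy spectra, so average the power over five to ten seeds.

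Your 50,000 patches are a usual amount, so try the paper's image set last. If the smear persists, ask the authors whether they smoothed the map or selected a run, since these models don't always produce periodic maps.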